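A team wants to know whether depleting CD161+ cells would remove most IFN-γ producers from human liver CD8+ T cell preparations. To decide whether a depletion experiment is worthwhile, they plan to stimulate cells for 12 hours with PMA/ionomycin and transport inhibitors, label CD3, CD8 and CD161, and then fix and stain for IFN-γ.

**What could mislead their decision?** Stimulation lowers surface CD161, apparently through internalization. Producers would be miscalled negative, making depletion look less useful.

**What should they change?** They should add clone DX12 alongside anti-IFN-γ after Foxp3-buffer fixation and permeabilization, for 30 minutes at 4°C, then divide CD161+ producers by all CD8+ producers.

**Does that fraction settle the matter?** It only guides them, because recovery may be partial and new protein may contribute. Sorting before stimulation establishes which producers were originally positive.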